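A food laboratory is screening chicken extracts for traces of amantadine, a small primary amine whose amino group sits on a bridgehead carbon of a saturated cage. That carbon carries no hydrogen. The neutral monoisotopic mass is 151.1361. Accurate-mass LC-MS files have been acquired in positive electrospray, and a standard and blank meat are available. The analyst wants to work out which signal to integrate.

The target follows from what happens to the molecule before detection. Electrospray adds a proton, giving m/z = M + 1.00728. If a fraction f of the ions has also lost two hydrogens, that fraction appears at M + 1.00728 − 2.01565. A narrow window on the first mass therefore captures only 1 − f of their combined signal.

For an easily oxidised amine, such as an N-aminoindoline, f can exceed one half, and both masses need examining. Amantadine has no comparable route. Its nitrogen-bearing carbon has no hydrogen to give up in forming an imine, and its cage cannot readily aromatise. Thus f is effectively zero, and the usual target holds:

m/z = 151.1361 + 1.00728 = 152.1434.

Confirm this with a low-energy full scan of fresh standard. Extract it within roughly ±0.003 Da, as mass accuracy allows, and require the standard's retention time. Establish calibration, detection limit and response stability in spiked chicken extract, then quantify the samples from that trace.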